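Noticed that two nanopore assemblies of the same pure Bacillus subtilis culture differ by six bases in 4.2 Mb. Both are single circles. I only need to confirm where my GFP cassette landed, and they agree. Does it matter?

No, it doesn't matter for locating your cassette. Six differences in 4.2 Mb is very close agreement for nanopore assemblies, and they are most likely residual errors in homopolymers or at methylated sites. Since both put the cassette in the same place, you have your answer without further sequencing.

While you have the assembly open, it's worth noting two things:

- Record the flanking genes and cassette orientation, since coordinates can shift between assemblies.
- If you intended a double crossover, look for a single copy with no plasmid backbone beside it.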